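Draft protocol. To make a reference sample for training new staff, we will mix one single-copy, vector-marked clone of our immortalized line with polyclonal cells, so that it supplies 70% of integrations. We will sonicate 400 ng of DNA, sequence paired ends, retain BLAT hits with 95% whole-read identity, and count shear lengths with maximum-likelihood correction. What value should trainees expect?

Comments. A fixed pass mark is applied here before anyone sees the candidates. When a real group lacks the property being scored, its members fail together. Immunologists meet this when they collect mutated B cells by the marker GL7 and miss a whole population, probably because maturing cells lose it.

All reads from our clone share one flank. If that flank disagrees with the reference, the probable cause of such dropouts, trainees could find almost nothing and blame their technique. Most clones pass, but we cannot yet say that ours will. Even if it does, expect nearer 50% than 70%, because a large clone runs out of distinct shear lengths.

A 95% cutoff can erase a dominant site, and statistical correction doesn't rescue the length count. Before assigning a value:

1. Add unique molecular identifiers (UMIs) to the linker and calculate fractions from them. Raw reads make a useful cross-check.
2. Align with BWA-MEM without an identity cutoff. Require high mapping quality, three exact genomic bases after the vector, and 60 aligned bases.
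3. Test every threshold on the pure clone and on dilutions that include 50% and 75%.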